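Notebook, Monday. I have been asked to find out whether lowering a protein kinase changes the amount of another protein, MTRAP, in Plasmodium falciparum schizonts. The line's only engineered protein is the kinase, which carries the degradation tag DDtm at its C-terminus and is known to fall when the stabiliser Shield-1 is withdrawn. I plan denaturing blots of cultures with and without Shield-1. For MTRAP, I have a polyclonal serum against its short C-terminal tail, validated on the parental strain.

Seeing DDtm and this serum in the same plan reminds me of a real problem. On denaturing blots of P. falciparum, the tail serum misses MTRAP when DDtm is fused to MTRAP's own tail. The fusion is present, and it takes an antibody against another region to show it.

Here, though, DDtm sits on the kinase. MTRAP has its native sequence in both cultures, so the serum faces the same target on which it was validated. Whatever makes it miss the fusion, this line contains no MTRAP fusion to miss. I can treat this as an ordinary abundance measurement.

First, I will synchronise the parasites, wash them and split the culture. One half gets 2 μM Shield-1, and the other gets the same volume of solvent.

Second, I will harvest both at the same schizont stage, judged from smears. MTRAP abundance changes through the cycle, so the samples need to match in development.

Third, I will prepare the lysates identically and load equal parasite equivalents side by side on a denaturing gel. After transfer, I will record a loading signal for each lane and probe with the tail serum.

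Fourth, I will image within the linear range, subtract background and divide each full-length MTRAP signal by its loading signal. I expect the band at its usual apparent mass.

Fifth, I will divide the normalised signal without Shield-1 by the normalised signal with it. A ratio near one means little change, and a ratio above one means an increase. For a ratio below one, subtracting it from one gives the fraction lost.

Finally, I will repeat this with independently grown cultures and report the ratios with their spread. A reproducibly weaker band will mean less full-length MTRAP. I am using the tail serum and starting the synchronisation tomorrow.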